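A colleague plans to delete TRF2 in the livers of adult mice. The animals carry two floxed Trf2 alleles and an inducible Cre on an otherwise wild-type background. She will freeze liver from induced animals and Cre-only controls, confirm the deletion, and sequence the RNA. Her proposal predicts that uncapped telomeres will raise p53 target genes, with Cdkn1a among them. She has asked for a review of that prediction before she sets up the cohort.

A hasty review would ask her to allow for viral inhibition of p53, and so would weaken a sound prediction. That question belongs to cultured lines immortalized with SV40 large T, where people often expect p53 targets to stay flat after damage. Even there the expectation can fail. Large T mouse fibroblasts induce Cdkn1a and the p53 target set after TRF2 deletion, probably because the damage signal is strong enough to overcome the inhibition. Anyone using such a line should measure the targets before treating the pathway as off.

Her RNA, however, will come straight from the livers of mice that carry no large T. There is no viral inhibitor to allow for, and deleting TRF2 does induce p53 targets in liver. Her design already confirms the deletion, and the Cre-only animals will separate the effects of the recombinase from those of uncapping. She needs no preliminary experiment on immortalization and no additional arm in primary cells.

The prediction should stay as written, and she can set up the cohort.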